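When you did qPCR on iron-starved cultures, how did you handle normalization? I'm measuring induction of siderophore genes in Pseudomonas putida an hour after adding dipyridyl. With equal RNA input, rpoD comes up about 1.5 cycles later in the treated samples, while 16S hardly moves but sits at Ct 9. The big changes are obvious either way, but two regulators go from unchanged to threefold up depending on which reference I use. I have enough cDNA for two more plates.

I'd normalize to the geometric mean of two or three references validated under dipyridyl, and treat those regulators as unchanged for now. A 1.5-cycle shift is about 2.8-fold, so rpoD alone accounts for their apparent induction.

Most likely, rpoD expression has fallen as growth slowed. Alternatively, mRNA as a whole has dropped relative to rRNA, which 16S would miss because equal RNA input essentially means equal rRNA. Poorer reverse transcription in the treated samples is less likely with 16S steady, although Ct 9 is early enough to distort baseline subtraction.

Here is how I'd spend the two plates:

1. Use the first to compare rpoD, 16S and three candidates, such as gyrB, proC and recA, across all biological replicates. None is guaranteed stable, and recA responds to DNA damage. Avoid genes for iron-containing proteins. Dilute the cDNA a further 1:1,000 for 16S, which should bring it to about Ct 19, and include no-RT controls if you have them.
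2. Compare raw Cts between treatments. If the candidates hold within about half a cycle, drop rpoD and use the best two or three. If they all shift with rpoD, suspect a global mRNA decline, meaning the regulators are holding steady while other transcripts fall. Check this before using geNorm, which can rank genes that move together as stable.
3. On the second plate, run both regulators, one siderophore gene and your chosen references in technical duplicate or triplicate. Keep treated and control samples together, and add dilution series of pooled cDNA for any primers with unknown efficiency.

If no reference holds, report expression per unit of total RNA, supported by diluted 16S, and claim induction only where it survives both normalizations. Next time, add an external RNA spike to equal cell numbers before extraction and take a 15-minute sample too, since direct Fur targets should respond before growth slows much.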